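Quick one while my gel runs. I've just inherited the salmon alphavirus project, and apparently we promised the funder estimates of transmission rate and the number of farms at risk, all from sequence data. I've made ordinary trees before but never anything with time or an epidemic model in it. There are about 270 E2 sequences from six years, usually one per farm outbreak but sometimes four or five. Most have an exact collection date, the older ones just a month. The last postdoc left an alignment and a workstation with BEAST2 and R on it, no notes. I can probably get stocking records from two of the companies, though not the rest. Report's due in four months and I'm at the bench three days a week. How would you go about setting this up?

I'd treat each farm as one infected individual and fit a birth-death skyline model for spread between farms. That's feasible in four months. Farms at risk is the shaky promise, because sequences only inform it if susceptible farms become noticeably depleted, and restocking keeps replacing them. Tell the funder early that it will need records too.

1. This week, request the stocking records and look for public licensing and outbreak registers, which may cover the other companies. Search the workstation for old XML and log files.
2. In month one, link each sequence to its farm, outbreak and date. Keep one per outbreak, unless there are clearly separate introductions, since extras look like rapid transmission. Mid-month dates are fine for the older samples over a six year span.
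3. Recheck the alignment, split by subtype, and check temporal signal with IQ-TREE and TempEst. E2 is short, so you may need a published clock prior.
4. In month two, install BDSKY and fit the largest subtype with HKY plus gamma, a strict clock and three to five intervals for the reproduction number. Base the removal prior on how long farms remain infectious (six months means 2 per year). Base the sampling prior on sequenced versus reported outbreaks, with zero sampling before your first sequence.
5. Run three chains of 50 to 100 million steps on your bench days, looking for agreement and effective sample sizes above 200 in Tracer. The reproduction number times the removal rate gives transmissions per infected farm per year.
6. In month three, vary the priors and the sequences retained. Estimate farms at risk from active sites in affected areas, using the two companies' records to gauge the fraction stocked. Keep month four for writing.

BEAST2's birth-death SIR model (BDSIR) offers both promised numbers, but ignores restocking. In v2.1.3 with default priors, it can also put population size severalfold too high and the per-pair transmission rate too low, even when chains converge. That may not hold for your setup, so if you use it, first fit alignments simulated with known values. If they're off, cross-check those two using approximate Bayesian computation with a tree-shape kernel, keeping BEAST2 for removal and sampling.

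PhyDyn can model restocking explicitly, but I'd only attempt it with an experienced collaborator. If the sequences prove uninformative, report the clusters and estimate transmission from outbreak dates.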